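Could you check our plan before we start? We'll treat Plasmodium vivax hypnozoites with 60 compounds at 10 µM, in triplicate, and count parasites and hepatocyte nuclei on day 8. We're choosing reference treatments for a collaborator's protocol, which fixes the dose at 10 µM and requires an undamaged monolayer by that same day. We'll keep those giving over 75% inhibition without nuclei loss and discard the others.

Your count depends on the treated cells removing damaged parasites, and a drug that disrupts a reporting step can conceal its own effect. Clearance appears to need healthy hepatocytes, so toxic doses often leave hypnozoites countable. In a discovery screen, that would be a reason to retest toxic wells at lower doses.

It may well happen on your plates, but it can mislead you only about compounds that harm the host at 10 µM. Your collaborator can't use those, whatever they do to parasites, and can't lower the dose. No retest could change your selection.

Run it as written. Compare the triplicates with vehicle and positive controls, keep the strong inhibitors that spare the nuclei, and discard the toxic compounds without a dilution series.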